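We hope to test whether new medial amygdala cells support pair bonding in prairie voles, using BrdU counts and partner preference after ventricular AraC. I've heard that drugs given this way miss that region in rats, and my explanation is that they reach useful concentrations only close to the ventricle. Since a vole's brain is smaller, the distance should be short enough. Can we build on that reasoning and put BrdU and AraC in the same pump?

The usual single-pump design makes both label and blocker depend on one route, so a missed region can look as though it has no new cells, or none that matter. In rats, that route does give poor lateral labeling and roughly unchanged medial amygdala counts after AraC. Limited reach is the likely explanation, but it is unproven, and it cannot tell you that a vole's brain is small enough.

Measure the effect directly. Give a few voles ventricular AraC and a few vehicle, at your planned age, dose and duration. Inject them all with BrdU intraperitoneally each day. General practice in rats is 50–200 mg/kg, so look for the lowest dose that labels reliably without compromising growth.

Work out 1 − (mean AraC count ÷ mean vehicle count) for the medial amygdala and for a periventricular positive control. Should only the control fall, local infusion is worth trying, with its own verification. Base the bonding experiment on a measured fall in the amygdala count.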